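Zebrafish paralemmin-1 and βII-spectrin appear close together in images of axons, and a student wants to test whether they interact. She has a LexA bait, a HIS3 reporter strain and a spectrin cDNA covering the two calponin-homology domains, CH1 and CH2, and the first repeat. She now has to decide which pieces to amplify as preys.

Start one prey just after CH2's first helix, continue it through repeat 1, and pair it with a version that restores the helix.

This follows from what growth requires. The reporter responds to binding, and binding needs an accessible site. In mammalian β-spectrin, that helix appears to mask a nearby site even without CH1. Cuts between domains keep the helix whenever they keep CH2, so only an internal cut separates the two. If fish share this inhibition, the shorter prey should tolerate more 3-aminotriazole, which a 0–200 mM series will test.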